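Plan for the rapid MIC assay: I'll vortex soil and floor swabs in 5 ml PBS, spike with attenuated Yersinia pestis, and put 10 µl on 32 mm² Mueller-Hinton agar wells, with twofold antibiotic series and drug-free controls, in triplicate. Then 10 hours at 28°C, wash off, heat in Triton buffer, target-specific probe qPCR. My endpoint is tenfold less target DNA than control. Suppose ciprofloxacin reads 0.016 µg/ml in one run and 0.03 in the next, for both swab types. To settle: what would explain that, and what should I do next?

Let's start with the spacing: 0.016 and 0.03 µg/ml are neighbouring wells. If the tenfold threshold lies near one of them, a small shift in growth or a fraction of a qPCR cycle flips the call.

Could swab organisms be crowding the target? We plate only 1/500 of the suspension. With roughly 10 to 100 mg of soil at 10⁷ culturable cells per gram, we load 200 to 2,000 competitors. Even a thousandfold expansion gives about 10⁶, against a rough well capacity of 10⁸ or more. They are unlikely to exhaust it in ten hours, and the probe ignores their DNA. Soil and floor swabs should also carry quite different loads, yet they shifted together, which points to something shared by the run.

Does the target grow enough? At roughly 1.5 to 2 hours per doubling, we get about 30- to 100-fold growth, somewhat less with lag. That clears the tenfold requirement, but modest differences in lag could move a borderline well.

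The likeliest explanation is ordinary one-dilution MIC variation, so the runs agree. We should report 0.016 to 0.03 µg/ml, using 0.03 if one value is needed, and both are well within the susceptible range. Next we carry on with validation against reference broth microdilution, accepting agreement within one dilution. This difference calls for no extra purification or troubleshooting.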